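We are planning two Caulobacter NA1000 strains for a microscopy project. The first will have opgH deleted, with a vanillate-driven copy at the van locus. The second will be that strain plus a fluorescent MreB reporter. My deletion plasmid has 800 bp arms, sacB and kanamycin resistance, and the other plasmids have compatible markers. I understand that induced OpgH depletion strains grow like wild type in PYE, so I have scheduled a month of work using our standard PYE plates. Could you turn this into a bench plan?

Build both strains in M2G with 0.5 mM vanillate. The healthy growth you mention describes an established strain, and construction can still fail in PYE. Its low osmolarity may be too stressful during transformation and selection when OpgH expression is altered. The mechanism is unproven and recovery rates are not established, but you can carry a PYE set alongside if you want to compare.

1. Make the medium. For plates, autoclave agar in water (1.5% final) and let it cool. Supplement to 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA, 0.3% glucose and 0.5 mm-filter-free liquid vanillate stock to a final 0.5 mM. Omit the agar for broth.
2. Install the van copy, then transform with the deletion plasmid and select on kanamycin. Use this medium at 30°C throughout, including the recovery broth, because the stage at which cells are lost is unknown.
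3. Grow integrants without kanamycin, counterselect on 3% sucrose, and patch for kanamycin sensitivity, still on M2G with vanillate. Extend your schedule to allow three to five days for each plating.
4. Run PCR on about 24 sucrose-resistant, kanamycin-sensitive colonies with primers outside the 800 bp arms. If none is deleted, the frequency is probably under 12%. Examine the medium and the complementing copy before doing more PCR.
5. Spot dilutions of positives with and without vanillate, and inspect the cells. They should be normal when induced and develop bulges near the stalked pole roughly five hours after washing into PYE, or later in M2G.
6. Introduce the MreB reporter in M2G with vanillate as well, however healthy the parent looks in PYE.

Once verified, both strains can be grown in PYE with vanillate. Keep the inducer in all maintenance cultures, since minimal medium does not rescue depletion.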